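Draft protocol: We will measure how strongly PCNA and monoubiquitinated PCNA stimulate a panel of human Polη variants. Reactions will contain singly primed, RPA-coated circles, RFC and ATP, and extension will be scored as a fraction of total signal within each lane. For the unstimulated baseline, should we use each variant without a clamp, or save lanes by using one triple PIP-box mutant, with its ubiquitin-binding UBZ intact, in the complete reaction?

Comments: Uneven gel loading needn't trouble you, since each lane is scored against its own total.

The shared baseline is less secure, because it relies on a non-binding enzyme being indifferent to something placed on its substrate. A factor that can't assist may still obstruct, pushing the supposed neutral value downward. Here the clamp is loaded whichever polymerase is present, and it probably limits access to the primer end. Dividing by that depressed value would inflate stimulation across the panel, and a variant that gains nothing could appear to respond.

Take the first option. The triple mutant extends less with either clamp than without one. Its UBZ cannot restore stimulation, as that takes at least one PIP box, so it belongs in the panel as an inhibited control.

1. Give every protein three reactions: no clamp, PCNA and monoubiquitinated PCNA.
2. Use 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and, where included, 20 nM clamp trimer, for ten minutes at 30°C.
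3. Check that the no-clamp signal leaves room to see both a rise and a fall.
4. Divide each clamp value by the same protein's no-clamp value.
5. Accept the run when wild type's ratios exceed one and the triple mutant, with normal basal activity, gives two ratios below one.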